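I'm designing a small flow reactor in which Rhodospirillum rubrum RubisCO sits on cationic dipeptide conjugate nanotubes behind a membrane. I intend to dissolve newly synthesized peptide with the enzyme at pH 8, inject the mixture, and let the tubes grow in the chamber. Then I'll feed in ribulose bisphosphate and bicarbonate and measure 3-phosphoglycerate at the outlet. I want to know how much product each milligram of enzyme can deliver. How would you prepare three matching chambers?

Grow the nanotubes outside the reactor, isolate them by pelleting, and only then add RubisCO. Fresh, unassembled preparations of some cationic dipeptide conjugates inhibit bacterial RubisCO, whereas their isolated nanotubes have little apparent effect. That is known from batch preparations, and you should expect it in your chamber, where the enzyme would meet the same fresh solution. Low, uneven output could then be mistaken for a reactor fault.

Allow about four days.

1. Dissolve the peptide at 10–20 mM in 50 mM Bicine-NaOH, 10 mM magnesium chloride, pH 8.0, with no enzyme.
2. Sonicate for 15 seconds and leave at room temperature for 64–72 hours.
3. Spin at 418,000 g for one hour at 4 °C. Discard the supernatant and resuspend in fresh buffer. Take particular care here, since this separates the tubes from whatever remains dissolved. The inhibitor is probably free monomer, though leftover trifluoroacetic acid (TFA) is possible, and isolation works for both.
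4. Combine about 0.8 mg/mL scaffold with up to 1 mg/mL RubisCO, which should give essentially complete capture. Resist packing in extra enzyme, as recovery falls above 2 mg/mL.
5. Hold at 4 °C for 16–20 hours, pellet again, and resuspend.
6. Assay a portion against free enzyme before it sees any flow. Expect roughly half to four-fifths of the free activity.

To check your own conjugate, hold replicate enzyme samples for the loading time in buffer, newly made unassembled peptide at working strength, equivalent isolated tubes, or a peptide-free blank matched to the peptide solution's measured pH and TFA. Assay them unspun. Inhibition by peptide but not by the blank implicates peptide, while similar inhibition by both points to TFA or acidity. Both outcomes call for isolation. If the isolated tubes cost well over half the activity, change the scaffold or loading. Otherwise, divide the loaded suspension among your three chambers and start the feed.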